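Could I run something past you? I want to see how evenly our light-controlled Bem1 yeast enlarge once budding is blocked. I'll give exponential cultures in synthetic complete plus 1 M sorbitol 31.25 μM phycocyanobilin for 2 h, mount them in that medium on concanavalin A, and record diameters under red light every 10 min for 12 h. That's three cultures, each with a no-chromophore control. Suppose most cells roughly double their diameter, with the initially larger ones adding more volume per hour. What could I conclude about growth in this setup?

The 1 M sorbitol catches my eye, because a jump in osmolarity shrinks yeast and pauses growth. Could that distort your rates? They accumulate glycerol and recover within roughly an hour, though, and yours spend at least two hours in that medium and are then mounted in it. Any lasting slowdown is shared by large cells, small cells and controls, so it is simply part of the condition you're measuring.

So I'd take the result at face value. Doubling the diameter means about eight times the volume, or one volume doubling every four hours on average. Provided the no-chromophore controls bud normally, you could conclude that most cells keep growing substantially when light blocks budding, and that their growth depends on size. They enlarge by a broadly similar factor, with bigger cells gaining more in absolute terms, which argues against one fixed volume increment for all cells.

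Both volume-proportional and surface-proportional growth could give that pattern. Plotting log growth rate against log volume for each culture would distinguish them, with slopes near 1 and 2/3 respectively.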